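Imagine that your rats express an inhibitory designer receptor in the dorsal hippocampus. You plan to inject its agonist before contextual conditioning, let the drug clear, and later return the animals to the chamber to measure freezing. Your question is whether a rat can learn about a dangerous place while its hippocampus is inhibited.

Give the agonist again at test before you say that learning failed. Here is why. In mice, optogenetically silencing hippocampal somatostatin interneurons during shocks leaves a fear association that appears when the cells are silenced once more. A test without the manipulation can miss it. Not every lab gets the same result, and you have changed both species and tool, so you must find out whether your rats do this.

You cannot flick a drug off like a laser, so a reasonable adaptation is vehicle, agonist, then vehicle, in separate sessions with time for washout. Do that in the training chamber and in a new one. You need both, because ordinary recall can conceal an increase in the first, while retrieval might require cues missing from the second.

Include receptor-free rats given agonist and receptor-expressing rats trained on vehicle. If freezing rises reversibly only in rats trained under inhibition, they stored a fear association, whether or not it includes the place. So schedule all three sessions in both chambers, and counterbalance which chamber comes first.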